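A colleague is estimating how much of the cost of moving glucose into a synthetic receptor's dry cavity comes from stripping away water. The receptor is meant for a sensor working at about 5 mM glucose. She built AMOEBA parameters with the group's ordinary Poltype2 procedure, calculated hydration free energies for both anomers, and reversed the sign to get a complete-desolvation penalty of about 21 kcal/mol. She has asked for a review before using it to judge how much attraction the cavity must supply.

Recalculate the penalty with unscaled gas-phase oxygen quadrupoles before setting any design target. Her value suggests that the procedure applied the 0.6–0.7 hydroxyl factor developed for small alcohols. This loosens glucose's hydrogen bonds and makes water removal look about 4–6 kcal/mol cheaper than the customary experimental estimate.

She should confirm the factor against the original multipoles, divide it out of every affected quadrupole component, and add no hydrogen scaling. She should then repeat the vacuum and water calculations three times and weight α and β at 36% and 64%. The penalty should rise to roughly 26 kcal/mol. That shift will not necessarily carry straight into binding affinity, because glucose's contacts with the receptor also change. Those need recalculating with the same parameters and validating separately.

The experimental estimate is itself uncertain, so she should also check for about 11 glucose–water hydrogen bonds, using distances within 3.5 Å and angles over 145°. Full quadrupoles aggravate slow diffusion in syrups, but that is an acceptable price for work at 5 mM.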